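It is easy to read the catch on a sterilizing filter as the whole microbial community of a seawater sample. In fact, many of the smallest cells slip through, so larger types seem more dominant than they are. Catching the escapees on a finer filter shows what was missed. In general, a collection method that depends on a physical property shifts the apparent composition toward whatever it collects best.

Consider a worked case from membrane biochemistry.

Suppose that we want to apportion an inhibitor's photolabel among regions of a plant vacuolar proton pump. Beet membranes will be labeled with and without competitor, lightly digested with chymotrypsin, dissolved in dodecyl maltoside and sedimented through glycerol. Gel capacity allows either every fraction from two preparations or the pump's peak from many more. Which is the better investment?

The peak corresponds to the filter, collecting fragments that still belong to a large particle. The upper fractions are the filtrate. Any labeled piece that detaches would go uncounted, making the retained regions look too important, however many replicates were run. Unlike small cells, though, these pieces could be confused with unrelated labeled proteins, so counting them is insufficient.

Shedding is known from one fragment of the ryanodine receptor and is merely a possibility for this pump. A normal peak position cannot exclude it: at constant shape and density, losing 12% of the mass slows a complex by only about 8%.

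Choose every fraction, and include the pellet. Detect label and protein, and identify each competable band by sequencing or mass spectrometry. Add up each pump fragment's competable signal along the gradient, allowing for the proportion loaded. Reserve a lane for an unfractionated digest of labeled, purified pump, in which any labeled band absent from the peak would suggest shedding.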